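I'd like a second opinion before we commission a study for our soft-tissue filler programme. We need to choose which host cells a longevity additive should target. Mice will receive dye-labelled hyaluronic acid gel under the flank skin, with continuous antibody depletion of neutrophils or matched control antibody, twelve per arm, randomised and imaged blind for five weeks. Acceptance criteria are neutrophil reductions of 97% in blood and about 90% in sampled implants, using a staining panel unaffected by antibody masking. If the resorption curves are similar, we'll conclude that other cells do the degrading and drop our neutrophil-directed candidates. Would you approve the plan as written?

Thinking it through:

The decision rests on a null result, so I need to know whether the curves could match even if neutrophils normally degrade the gel. Randomisation and blinding handle bias, twelve per arm should reveal a large effect, and the staining panel excludes apparent depletion caused by masking. Dye retained in phagocytes could blur resorption somewhat, but my larger concern is what remains at the implant.

A 97% reduction in blood sounds decisive, yet the gel still sees about a tenth of its usual neutrophils. Would a tenth do only a tenth of the work? That assumes degradation is proportional to cell number. Oxidants cleave hyaluronan, relatively few cuts can loosen a polymer network, and five weeks allows continual recruitment. If the rate is limited by accessible gel surface, a small population could sustain nearly normal resorption. Prolonged antibody treatment also stimulates marrow output, and newly released neutrophils can escape depletion and reach inflamed tissue. The acceptance criteria could thus be honestly met while the relevant activity persists.

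Macrophages are credible degraders, and they may indeed be responsible. But that explanation and sufficient residual neutrophils predict the same overlapping curves, and more mice would not separate them. Slower resorption after depletion would be informative, whereas unchanged resorption would show only that removing roughly 90% is insufficient. An additive sitting inside the gel, acting on every neutrophil that arrives, might still work.

I can't say that neutrophils dominate, but I judge the risk of a false negative substantial enough that I wouldn't approve the stopping rule as written. I would make dropping the candidates conditional on also seeing unchanged resorption in a profoundly neutropenic genetic model, such as Mrp8-Cre deletion of Mcl1 compared with littermates, with near absence of neutrophils confirmed in implants both early and late.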